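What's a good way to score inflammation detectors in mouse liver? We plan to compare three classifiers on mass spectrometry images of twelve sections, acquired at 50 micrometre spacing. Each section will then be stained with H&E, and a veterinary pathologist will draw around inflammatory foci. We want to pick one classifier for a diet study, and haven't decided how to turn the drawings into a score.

Best answer: Drawings tell you where a reader saw something, but leave open whether the rest was checked. Scoring such blank space as empty punishes any detector that sees more than the reader did. Here, a classifier that finds undrawn foci would seem unspecific, and you might discard your best one.

In tumour sections, pathologists' outlines can miss entire infiltrates. For liver that is a suspicion, so test it before calling undrawn pixels negative. Pool high-scoring undrawn locations from all three classifiers, then add equally many random locations and some drawn foci. Ask a second pathologist to grade shuffled H&E crops from 1 to 3, without knowing their source or scores.

Missed foci should grade above the random crops on a one-sided rank-sum test and look like the drawn ones, whereas false alarms should resemble the random crops. Score with original labels, with reviewed locations corrected, and with disputed ones removed, and pick a winner only if it leads each time.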